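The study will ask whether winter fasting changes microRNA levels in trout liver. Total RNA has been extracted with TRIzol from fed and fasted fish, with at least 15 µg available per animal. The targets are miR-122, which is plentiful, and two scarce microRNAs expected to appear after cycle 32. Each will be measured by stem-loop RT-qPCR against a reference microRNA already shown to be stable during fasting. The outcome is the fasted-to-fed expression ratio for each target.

**Rationale.** All primary estimates will come from DNase-treated RNA. Genomic DNA persists through extraction, and stem-loop assays can respond to the genes encoding microRNA precursors. The response is weak, with 10 ng of genomic DNA giving a Ct in roughly the mid-thirties. We therefore expect little effect on miR-122, but the scarce targets could be inflated enough to blur or mimic a fasting response. Clean no-RT wells will not be accepted as clearance, because most DNA-derived signal depends on reverse transcription.

**Preparation.** Each 20 µL digest will contain 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor. After one hour at 37°C, it will receive EDTA to 5 mM, be heated to 75°C for 10 minutes, and be chilled. We will measure the concentration again, adjust it to 2 ng/µL, and add 5 µL to a 15 µL reverse transcription.

**Interference check.** Evidence of inflation comes from transfected cells and a few assays, so an effect in liver is only a possibility. To test it, samples from both feeding groups will also have mock aliquots, handled identically without DNase. Defining ΔCt as target Ct minus reference Ct, we will estimate inflation for each assay as 2^(ΔCt treated − ΔCt mock). Values indistinguishable from one within replicate error will make treatment optional in later liver work with that assay.

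**Controls.** RNA-free trout genomic DNA will undergo the full procedure with and without digestion. This will show which assays detect DNA and whether digestion removes the signal. If signal persists, we will resolve its source before interpreting that target.

**Estimation.** With the fish as the unit of replication, each ratio will be 2^(mean ΔCt fed − mean ΔCt fasted), reported with a confidence interval. Targets that become undetectable after digestion will be reported as below the detection limit.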